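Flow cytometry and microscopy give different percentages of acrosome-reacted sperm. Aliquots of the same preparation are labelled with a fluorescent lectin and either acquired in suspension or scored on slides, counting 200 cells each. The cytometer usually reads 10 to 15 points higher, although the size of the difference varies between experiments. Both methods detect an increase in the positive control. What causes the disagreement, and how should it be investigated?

The likeliest cause is that the cytometer counts dead or damaged sperm as reacted, because lectin enters their acrosomes. Their proportion varies between preparations, which would explain the changing gap. Lectin-binding debris, doublets and partial reactions scored as intact by eye can add to it.

Stain one unfixed suspension with FITC-PNA (about 1 µg/mL), PI and Hoechst 33342. Gate DNA-positive singlets, immediately score wet mounts blind, and compare reacted percentages among live cells across three preparations. If the gap persists, reset the gate against untreated and ionophore controls and agree how to score partial reactions.

In capacitating medium, motile sperm can also agglutinate and be gated out, leaving singlets enriched for dead, reacted cells. If you see clumps and flow viability is well below total motility, use a fixable viability dye, fix, then disperse with Triton X-100 and Accumax before adding lectin. Validate this for species other than horses.

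Check both protocols too, since permeabilization reverses the pattern, making intact acrosomes bright. Counting 200 cells carries up to seven points of sampling error either way, so count 400. That explains some variability, but not the consistent bias.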